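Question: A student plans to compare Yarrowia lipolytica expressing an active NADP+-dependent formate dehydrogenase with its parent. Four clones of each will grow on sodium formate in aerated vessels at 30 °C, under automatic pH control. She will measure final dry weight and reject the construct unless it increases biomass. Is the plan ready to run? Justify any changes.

Model answer: Consuming formate makes medium alkaline, but pH control removes that concern. The weakness is that one endpoint must report on a change with potentially opposing effects. Such effects can cancel, and are separated only by suppressing one of them.

Here the enzyme provides NADPH but may also increase reactive oxygen species (ROS), which formate already promotes by inhibiting complex IV. The resulting damage can hide the benefit, causing a false rejection. Since added NADPH supply raises ROS in some labs' strains and lowers them in others, she must check her own.

She should grow both strains with and without 10 mg/L butylated hydroxytoluene, match the solvent, and measure ROS. From biomass she should calculate I = (treated engineered / treated parent) / (untreated engineered / untreated parent), with a confidence interval on the log scale. If I exceeds one and the treated engineered strain beats the treated parent, the benefit was masked and the construct should stay.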